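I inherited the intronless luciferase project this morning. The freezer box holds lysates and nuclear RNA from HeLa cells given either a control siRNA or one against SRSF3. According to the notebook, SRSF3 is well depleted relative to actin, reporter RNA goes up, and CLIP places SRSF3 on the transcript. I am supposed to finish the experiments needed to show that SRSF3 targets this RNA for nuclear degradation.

First I need to know what else these cells lost. SRSF3 knockdown in HeLa takes down RBM7, ZCCHC8 and MTR4, the NEXT complex that feeds RNA to the exosome. Losing MTR4 can raise an intronless reporter roughly as much as losing SRSF3, so the entire increase could be indirect despite the CLIP signal.

The blot therefore comes first. I will probe every lysate for SRSF3, the three NEXT subunits, RRP40 and actin. Full, half and quarter loads of control will keep me from mistaking a faint antibody signal for complete loss. Any partner knockdowns get the same panel, since MTR4 depletion lowers the other two subunits, and depleting those lowers SRSF3. Where a protein drops, I will examine its mRNA level and splicing, remembering that normal mRNA does not guarantee normal protein.

Next I will repeat with independent SRSF3 siRNAs, and with SRSF1 and SRSF7 knockdowns, which should spare NEXT. Matching siRNAs or an SRSF3 rescue would answer only the off-target question.

In the nuclear RNA, I will measure a promoter upstream transcript beside luciferase, with RRP40 knockdown as the positive control. If both climb without SRSF3, decay is probably impaired generally.

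I will then express whichever partners fell and reblot the whole complex. MTR4 alone is unlikely to bring back the other two, so a failed MTR4 rescue would exclude only its loss as the sole cause.

To leave NEXT intact, I can mutate the reporter's SRSF3 sites and follow decay in undepleted cells. I need both nuclear and cytoplasmic fractions because SRSF3 also assists export. A nonadditive double knockdown with the exosome would not help, as both models predict it.

The size and mechanism of NEXT loss are unsettled, so I must measure it here. For now, my draft will say that SRSF3 promotes turnover, possibly through recruitment, through maintaining NEXT, or both.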